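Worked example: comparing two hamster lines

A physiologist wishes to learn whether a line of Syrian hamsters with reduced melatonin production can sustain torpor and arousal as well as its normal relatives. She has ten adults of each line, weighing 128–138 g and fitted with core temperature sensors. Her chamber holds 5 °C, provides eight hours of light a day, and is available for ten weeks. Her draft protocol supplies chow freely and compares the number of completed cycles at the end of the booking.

As drafted, the experiment may end before either line hibernates, since abundant food delays onset to around three months. She should induce hibernation by tapering food, with specific approval acknowledging the risk of fatal failure to arouse.

The standard schedule allows 21 days of cold with normal feeding and single housing. Impaired day-length sensing calls for longer, because rushed melatonin-deficient animals may stop cycling or die. She therefore extends acclimation equally for both lines, for example to six weeks, although the necessary duration is uncertain. Individually adjusted portions of about 8–10 g daily bring weights to 115–135 g.

Next she empties the hoards, retains nests and water, and feeds 10 g for one day, 5 g for one day and 3 g daily from then on. Onset should follow in about ten days. As this estimate has a single source and the intended food is ambiguous, she pilots one diet, tracking weight, onset and arousals.

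Readings at intervals of no more than 90 minutes distinguish mere entry from completed cycles. She watches breathing for five minutes daily, summons veterinary help immediately if it is undetectable, and rewarms and refeeds at preset weight-loss or bout-length limits.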